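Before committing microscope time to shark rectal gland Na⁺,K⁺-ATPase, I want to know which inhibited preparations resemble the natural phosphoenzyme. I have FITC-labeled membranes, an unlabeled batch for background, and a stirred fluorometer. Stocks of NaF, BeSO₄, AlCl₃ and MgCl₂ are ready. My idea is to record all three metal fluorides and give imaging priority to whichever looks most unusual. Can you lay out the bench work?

That rule could select aluminum fluoride for the wrong reason. On the related gastric pump, millimolar aluminum with fluoride quenches FITC strongly and apparently nonspecifically, burying real changes of less than a tenth of baseline. An unusual trace therefore need not mean an unusual structure. Neither your unlabeled batch nor a run without fluoride would warn you, since the artifact requires dye and complex together.

1. Reserve the aluminum state for microscopy or radiolabeled ouabain binding.
2. Stir labeled membranes at about 7 µg/mL in potassium-free buffer with 1 mM MgCl₂, pH 7.0. Start at 37 °C if your enzyme tolerates it. Record a baseline with 495 nm excitation and 515 nm emission.
3. Add 5 mM MgCl₂ and 5 mM phosphate. This produces true E2P, your standard of comparison.
4. Treat a fresh sample with 1 mM BeSO₄ and 4 mM NaF.
5. Treat another with 5 mM MgCl₂ and 10 mM NaF. Allow at least seven half-times, which may take ten minutes.
6. Correct for drift and added volume, then calculate 100 × (plateau − baseline)/baseline. Ask which analog matches phosphate in direction and magnitude. Gastric enzyme brightens with phosphate and beryllium fluoride and dims with magnesium fluoride, but yours may differ.
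7. Compare each half-time with that of inhibition or phosphorylation. Agreement within about twofold supports a binding signal. Measure activity with p-nitrophenyl phosphate, because FITC blocks ATP binding.
8. Try every complete mixture on free dye and denatured labeled membranes, watching pH because acid dims fluorescein. A response in either means interference.

The quenching mechanism is unsettled, and shark enzyme needs its own test. Reinstate aluminum fluoride only if it passes step 8 at a fully inhibitory concentration. Do not subtract the quenching, as free and attached dye may respond differently. Finally, even a perfect match to phosphate cannot tell you whether the extracellular gate is open.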